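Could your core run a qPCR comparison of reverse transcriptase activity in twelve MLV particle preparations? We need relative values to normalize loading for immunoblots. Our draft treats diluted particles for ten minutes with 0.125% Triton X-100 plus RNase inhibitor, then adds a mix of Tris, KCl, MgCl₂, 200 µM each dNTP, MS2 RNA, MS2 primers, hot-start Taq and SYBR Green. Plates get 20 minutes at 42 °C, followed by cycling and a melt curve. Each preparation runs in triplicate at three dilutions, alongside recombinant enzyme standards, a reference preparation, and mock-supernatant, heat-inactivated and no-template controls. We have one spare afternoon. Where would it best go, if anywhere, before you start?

A detergent lysis followed by MS2 reverse transcription and SYBR detection in one well is a format used mostly for HIV and lentiviral vectors, so the question is whether its chemistry suits MLV. The obvious difference is the metal. HIV reverse transcriptase works well with magnesium, whereas traditional MLV assays use manganese. That preference, however, is most marked on synthetic homopolymer templates at low nucleotide concentrations. Here the template is a natural RNA and each dNTP is at 200 µM, close to ordinary cDNA synthesis, which the MLV enzyme performs well in magnesium. Adding manganese could disturb the PCR for little gain.

Lysis should transfer too. MLV has a lipid envelope that 0.125% Triton will disrupt, the inhibitor protects the template from common RNases, and 42 °C is a normal working temperature for this enzyme. Hot-start Taq stays largely inactive during that step. Recombinant and virion enzymes may differ in specific activity, but a common factor cancels when twelve MLV preparations are expressed against one reference.

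The remaining risks are those that vary between samples. Inhibitors carried over from the medium would appear as disagreement among the three dilutions. Cellular polymerase activity would show in the mock supernatant, contaminating DNA in the heat-inactivated and no-template controls, and primer dimers in the melt curve. Activity could misrepresent particle amount if the preparations differed in polymerase packaging or maturation, but nothing described suggests such variants. A pilot would therefore only repeat what the real run already tests, and the expected precision is adequate for loading an immunoblot.

Keep the afternoon for something else. We can run the twelve preparations as drafted.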